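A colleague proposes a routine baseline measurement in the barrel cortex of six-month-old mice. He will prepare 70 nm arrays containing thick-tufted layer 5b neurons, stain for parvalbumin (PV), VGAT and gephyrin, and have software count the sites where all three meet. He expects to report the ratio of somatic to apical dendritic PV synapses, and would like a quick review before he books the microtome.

Counts like these arise from a chain of detections. Each synapse is sliced into several sections, antibodies bind whatever antigen is accessible, and software keeps the sites where every required signal passes threshold. A real synapse with one faint marker vanishes from the output without any warning.

For PV synapses in adult mouse barrel cortex, gephyrin is such a marker, and its failures are lopsided. Out of every 30 synapses, he should expect to lose about three on dendrites and six to ten on somata. His ratio would come out too low by roughly a tenth to a quarter. He cannot dismiss all the rejected boutons as belonging to neighboring cells, because synapses that are clear by electron microscopy can stain poorly for gephyrin. That does not show that they contain none, and the soma's disadvantage has yet to be explained.

The main revision I would request is a new counting rule. He should add GAD, synapsin and GABA-A receptor α1 to the panel. The software should accept a PV bouton when GAD, VGAT and synapsin persist for two or more sections in a row and α1 lies immediately beside it in one. Gephyrin should be read only after that decision.

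I would also ask for a coverage check, since changing markers does not by itself guarantee a complete or balanced count. Viewing neither gephyrin nor α1, he should pick about 100 PV/VGAT contacts on the thick-tufted somata and as many on their apical dendrites. He should then uncover both channels, score the absences of each by compartment, and rescore after sliding the channels out of register to learn the chance rate. His report should show those figures together with the total and α1-confirmed contacts.

My recommendation is to book the microtome, order the three extra antibodies, and take gephyrin out of the acceptance rule.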